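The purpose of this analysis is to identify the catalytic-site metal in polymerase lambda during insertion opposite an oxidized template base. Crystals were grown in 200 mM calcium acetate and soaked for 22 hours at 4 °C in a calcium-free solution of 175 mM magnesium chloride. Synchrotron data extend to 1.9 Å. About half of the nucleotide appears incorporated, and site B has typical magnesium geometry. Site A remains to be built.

Site A can remain mostly calcium, roughly 70-80%, after a day in magnesium, even when site B has fully exchanged. Incorporation reflects the soak's entire history and cannot identify the ion present at freezing. Assigning magnesium on either ground could therefore mislabel the site.

Our primary model will accordingly contain both ions at A, initially 0.7 calcium and 0.3 magnesium. Their combined occupancy will not exceed one, and their B-factors will stay near those of neighboring ligands. Site B and the product fraction will have independent parameters. We will repeat refinement from 0.2 and 0.5 calcium.

Three checks will follow. A calcium-only occupancy p will give an estimated calcium fraction of (18p − 10)/8, provided the site is full. Loosely restrained distances will be compared with 2.1 Å for magnesium and 2.3-2.5 Å for calcium or sodium. An anomalous map will be searched for calcium, with a negative result accepted only when sulfur or phosphorus is detectable.

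Because the expected fraction is poorly established, these checks will determine the approximate composition we report.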